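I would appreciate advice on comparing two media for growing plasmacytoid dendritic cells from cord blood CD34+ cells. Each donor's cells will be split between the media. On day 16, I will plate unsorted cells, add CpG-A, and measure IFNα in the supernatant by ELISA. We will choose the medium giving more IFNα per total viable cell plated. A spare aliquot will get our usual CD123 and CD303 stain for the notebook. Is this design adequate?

Your denominator is total viable cells, and the cells go into the assay unsorted. CD303 therefore has no influence on which medium wins. It would matter if you were reporting pDC yield or IFNα per pDC, because poorly blocked CD123-intermediate cells in these cultures stain nonspecifically for CD303 and swell the pDC count. Your comparison uses no such count, so it needs no extra blocking work.

Count viable cells the same way for both arms, and plate equal numbers in equal volumes of a common assay medium. Give every culture the same CpG-A dose and incubation time, with replicate wells and an unstimulated control. Dilute the supernatants into the range of the standard curve, and keep each donor's pair on one ELISA plate.

Multiply the dilution-corrected concentration by the well volume, then divide by the viable cells plated. Average the replicate wells and compare the media within donors. Go ahead as designed, and choose the medium on that result.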